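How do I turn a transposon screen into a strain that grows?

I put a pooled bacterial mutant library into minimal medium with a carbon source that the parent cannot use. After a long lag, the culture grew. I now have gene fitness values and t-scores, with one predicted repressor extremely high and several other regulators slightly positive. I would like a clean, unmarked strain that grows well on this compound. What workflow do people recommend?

**Accepted answer:** Scores like these arise when most of the pool sits still while a few mutants divide. Fitness is about log2(final abundance/initial abundance), relative to a typical gene, so even a crawling mutant earns a huge value given time. Each cell also has just one disruption. If two repressors shut off different parts of the pathway, the genotype you need was never in the flask, and the second gene may barely register.

So plan on a double deletion from the outset.

1. Run the library on the target, an ordinary control carbon source, and several chemical relatives. Include both good and poor substrates for the parent.
2. Retain all regulators exceeding fitness 1 and t-score 4 on the target, however unimpressive they look.
3. Move up any that are strong on a relative but not on the control.
4. Examine adjacent operons and what homologs regulate. An enriched regulator beside depleted catabolic genes suggests repression. Seek a partner whose targets complete what the winner's targets begin, or the reverse.
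5. Work out the pathway from substrates that support the parent. On the target, one dominant mutant can flatten the enzyme scores.
6. Construct in-frame deletions of the winner, the partner, and both, all in the same round. This matters most, because waiting for the partner to work alone could make you discard the very gene you need. Leave unsupported candidates for later.
7. Compare the three with the parent in replicate on the target and its relatives. Use lag, rate, and final density, and check for trade-offs.
8. If your eventual feed is a mixture, track each compound's depletion. Retain the single-substrate tests, as one component can induce another's enzymes.

The bacterium must already possess a repressed pathway. There is too little evidence to say that weak hits usually combine well, but two extra strains make a cheap test. If the double offers no advantage, use the single.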